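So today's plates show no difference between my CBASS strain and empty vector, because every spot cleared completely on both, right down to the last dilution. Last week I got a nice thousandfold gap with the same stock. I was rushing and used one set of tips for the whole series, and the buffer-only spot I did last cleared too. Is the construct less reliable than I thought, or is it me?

It's almost certainly the tips. Reusing them carries concentrated phage down the series, and the cleared buffer spot fits that. Enough phage will clear even a CBASS lawn, so today's plates say nothing against your construct.

1. Use fresh buffer and discard today's dilutions, since the old buffer may now contain phage.
2. Remake the series, changing tips at every transfer, and go far enough to see single plaques on the empty vector.
3. Spot fresh buffer first, then work from most dilute to most concentrated. Add a separate spot of the old buffer with a clean tip.

If only the old buffer clears, it was contaminated, so replace anything made with it. If the fresh buffer clears too, clean the pipette and switch to filter tips. With clean controls, I'd expect your thousandfold gap back.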